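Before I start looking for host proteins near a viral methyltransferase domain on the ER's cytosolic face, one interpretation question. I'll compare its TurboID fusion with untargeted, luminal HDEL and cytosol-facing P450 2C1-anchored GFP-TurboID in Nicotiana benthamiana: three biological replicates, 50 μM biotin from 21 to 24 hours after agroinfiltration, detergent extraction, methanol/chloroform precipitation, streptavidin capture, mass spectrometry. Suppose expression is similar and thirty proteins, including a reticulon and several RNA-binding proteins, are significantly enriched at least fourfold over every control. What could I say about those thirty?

The signal begins as activated biotin, which either hydrolyses or attaches to accessible lysines within roughly ten nanometres of the ligase. Endogenous biotin permits some labelling before 21 hours, and labelled proteins can move away, so the mark records accumulated encounters. Ordinary ER residence could produce such encounters, particularly for a reticulon. However, the P450 2C1 control samples the same membrane face at similar expression, making general ER proximity an unlikely explanation for fourfold enrichment. Sharing a specialised ER subdomain remains possible and counts as proximity.

Next, detergent may leave resistant assemblies behind. Precipitation removes free biotin that would compete for streptavidin, but some membrane proteins redissolve poorly, and others yield few detectable peptides. These losses mainly hide neighbours. Naturally biotinylated proteins and bead binders also reach the spectrometer, but cancel against the controls. Unlabelled RNA-binding proteins could ride along on RNA, although denaturing precipitation should dismantle most such complexes.

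The thirty can therefore be described as candidate proximal proteins, preferentially labelled by the methyltransferase fusion relative to soluble and ER backgrounds. The reticulon and RNA-binding proteins suggest hypotheses about membrane shaping and RNA handling, while direct binding, recruitment during infection and a role in replication each need separate evidence.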